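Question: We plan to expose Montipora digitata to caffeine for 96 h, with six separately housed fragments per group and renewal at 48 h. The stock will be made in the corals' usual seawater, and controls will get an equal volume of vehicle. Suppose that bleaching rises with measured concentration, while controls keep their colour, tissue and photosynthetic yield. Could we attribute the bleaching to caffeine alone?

Best answer: I hesitate whenever a vehicle is cleared because a few downstream signs are absent, since a real effect needn't produce those signs. Bacteria digesting the polymer levan, for example, can turn agar cloudy and be missed by someone seeking clear halos, which probably take further digestion.

In your coral, the solvent dimethylformamide can trigger ejection of digestive filaments below the accepted 100 µL/L, leaving all your endpoints looking normal. But that trap requires an added carrier with an effect to hide. Your vehicle is the seawater that the fragments already live in, so your vehicle control is simply an untreated control.

Yes, then. Attribute the bleaching to the caffeine exposure, and fit the curve against measured concentrations as usual.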